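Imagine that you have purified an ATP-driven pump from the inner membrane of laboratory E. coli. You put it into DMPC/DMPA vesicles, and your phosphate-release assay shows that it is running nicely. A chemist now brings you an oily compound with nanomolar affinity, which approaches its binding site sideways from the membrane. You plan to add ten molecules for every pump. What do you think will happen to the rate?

You probably expect it to collapse, but my provisional bet is that it barely moves. The membrane is this compound's route to the protein, and being oily does not guarantee entry into every bilayer. That may be why a job done by ten molecules in native-like lipids can take a few hundred in DMPC/DMPA. Treat that thirtyfold gap as a rough guide, because the evidence is limited and the explanation unproven.

To find out for your pump, make two sets of vesicles with equal lipid-to-protein ratios. Keep your original recipe for one, and use four parts POPE to one part POPG for the other, resembling the pump's home membrane. Take both from one inhibitor per pump to at least three hundred. Allow an hour at room temperature throughout, and compare each set with its own solvent control.

Why not just add more drug? Divide drug molecules by drug plus lipid molecules. With 150 lipids per pump, your highest dose could be two thirds of the membrane, and you might simply be wrecking it. Choose the lipids in which a small dose works.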